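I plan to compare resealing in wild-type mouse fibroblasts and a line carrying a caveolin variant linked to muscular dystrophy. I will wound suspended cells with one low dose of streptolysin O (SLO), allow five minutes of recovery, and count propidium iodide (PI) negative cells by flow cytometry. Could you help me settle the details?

The customary gate, placed in the valley between the dim and bright peaks, counts a dim peak as repaired even when it has moved right. With one gentle dose, a leaky fibroblast line can therefore pass as normal. Those displaced cells, along with any between the peaks, have most likely not sealed fully.

Give both lines no toxin and 50, 100, 200 and 300 ng/ml SLO, adjusting for your batch. Bind for five minutes on ice, warm to 37 °C with calcium for one or five minutes, and chill. Stain with 50 μg/ml PI for five minutes and collect at least 10,000 cells. Compare wounding in calcium-free tubes, including a nonsaturating dose, and match wounding and baselines before judging repair.

Labs get differing results here, so overlay your histograms and score every file twice, at the valley and at the upper edge of the untreated population. If displaced cells fall below the valley, try the tighter gate first. Adopt it, or the shorter recovery, if it repeatedly exposes a difference your original settings miss.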